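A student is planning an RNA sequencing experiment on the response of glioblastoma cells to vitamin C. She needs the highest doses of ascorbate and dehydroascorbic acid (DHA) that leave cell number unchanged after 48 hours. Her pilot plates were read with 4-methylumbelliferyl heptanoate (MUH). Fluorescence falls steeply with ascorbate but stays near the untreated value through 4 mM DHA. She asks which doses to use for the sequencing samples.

**1. Can she choose 4 mM DHA from these data?**

She cannot yet. MUH measures a well's total esterase activity, which follows cell number only while activity per cell is constant. DHA can leave this signal nearly level in glioblastoma cultures that have as little as half the control's cell protein. She could therefore sequence a growth-inhibited culture believing it unaffected. MUH does detect ascorbate toxicity, so the DHA dose is the one most in need of checking.

**2. What should she measure first?**

She should repeat the pilot, adding the protein stain sulforhodamine B (SRB) to the same wells. She seeds separate 24-hour and 48-hour plates, keeping controls within both assays' linear ranges, and counts parallel wells from before dosing.

At each endpoint, she washes with PBS and adds 100 µg/mL MUH in medium without serum or phenol red. After up to an hour at 37 °C, she reads at 355 nm excitation and 460 nm emission. She immediately washes twice with cold PBS, fixes in 10% trichloroacetic acid for 30 minutes at 4 °C, rinses four times with water and dries the plate. She stains for 10–30 minutes with 0.4% SRB in 1% acetic acid, rinses in 1% acetic acid and dries again. Finally, she dissolves the dye in 10 mM Tris base and reads absorbance at 520 nm minus 620 nm. For each assay, percent of control is 100 × (treated − blank) / (untreated − blank).

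**3. How does she then pick her doses?**

She compares and reports both assays at every concentration, choosing the highest at which SRB and counts remain near control. If both fall at 4 mM DHA, that dose fails her requirement whatever MUH shows. Calling the deficit cell death would also require a dead-cell stain. Evidence for this mismatch is narrow, so her own measurements must decide.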